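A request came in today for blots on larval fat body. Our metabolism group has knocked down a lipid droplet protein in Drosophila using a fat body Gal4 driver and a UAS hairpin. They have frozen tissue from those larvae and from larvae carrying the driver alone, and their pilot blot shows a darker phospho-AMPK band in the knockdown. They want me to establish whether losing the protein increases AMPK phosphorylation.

These samples differ in two ways: one has less of the protein, and that same one is making a hairpin. In adult fly heads, neuronal expression of a hairpin with no target can raise phospho-AMPK about two- to threefold. That evidence is thin and does not cover fat body, so I cannot borrow the number. I have to measure it here.

I will ask for fresh crosses of their driver to a GFP hairpin of matching background, vector, design and landing site, and to two or three hairpins against unrelated genes. These larvae should grow alongside knockdown, driver-only and undriven larvae. Then I will blot them together for phospho-AMPK, total AMPK and a loading control.

After normalization, GFP hairpin over driver-only tells me whether this tissue shows the artifact. Knockdown over GFP hairpin, tested directly with a confidence interval, answers their question. Another hairpin against their gene could simply repeat the artifact. If the knockdown clearly exceeds the control hairpins, I will suggest confirming it in a mutant.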